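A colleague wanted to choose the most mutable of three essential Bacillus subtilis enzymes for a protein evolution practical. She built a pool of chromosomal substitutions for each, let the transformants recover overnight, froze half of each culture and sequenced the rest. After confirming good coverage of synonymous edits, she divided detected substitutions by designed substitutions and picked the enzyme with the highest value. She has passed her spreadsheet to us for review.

The choice is premature. Good synonymous coverage shows that editing worked, but it does not show that lethal variants have gone. A cell with a ruined gene can persist, perhaps on enzyme made before editing. Because the delay varies between genes, her winner may simply be the slowest to lose its defective variants.

She should revive the frozen pools, take a starting sample, and grow three cultures of each for about 15 more generations. She should keep OD600 at or below 0.5, transfer around 1,000 edited cells per variant, and add up log2(final OD/starting OD) to track doublings.

Sequencing every five generations at similar depth per variant will let her plot the share of edits under ten reads. She should repeat her division at one time point where that share has stopped rising in all three pools, growing longer if necessary. The suggested duration comes from only a few E. coli genes, so seeing the plateau matters most.

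Her revised sheet should show both estimates and mark survivors that are still declining.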